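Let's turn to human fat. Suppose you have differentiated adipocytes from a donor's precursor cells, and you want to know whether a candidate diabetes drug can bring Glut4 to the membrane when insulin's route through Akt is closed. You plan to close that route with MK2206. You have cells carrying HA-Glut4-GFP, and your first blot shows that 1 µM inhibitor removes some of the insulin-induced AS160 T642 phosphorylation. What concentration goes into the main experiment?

Most people would add inhibitor until the band disappears, but that assumes leftover phosphate means leftover function. In mouse adipocytes, insulin-driven Glut4 movement can cease while the band is still substantial. Keep adding drug beyond that point and you invite off-target effects, which might also suppress your candidate's action.

Laboratories disagree about this gap, and a mouse dose is only a starting guess for human cells. Check by collecting blots and surface measurements side by side.

Leave the candidate out for now. Try vehicle and half-log steps from 0.01 to 10 µM, each with and without the insulin concentration you intend to use. Stain unpermeabilized cells for HA, correct for background, and divide by GFP. Now ask how much insulin raises that ratio at each dose, as a percentage of its effect in vehicle. Take the first dose below a limit you chose beforehand, perhaps 5%.

Finally, express Akt2-W80A, which resists MK2206, at roughly native levels. If insulin works normally again at that dose, you can attribute the block to Akt. Then test your candidate.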